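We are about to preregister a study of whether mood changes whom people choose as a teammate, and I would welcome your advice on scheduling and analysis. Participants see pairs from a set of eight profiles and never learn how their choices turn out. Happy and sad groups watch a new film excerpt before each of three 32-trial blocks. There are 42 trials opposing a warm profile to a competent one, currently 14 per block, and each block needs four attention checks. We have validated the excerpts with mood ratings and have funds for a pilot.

Fill block one with 28 warm-versus-competent trials and your four checks, then open block two with the remaining 14. Your excerpts may shift ratings every time and still influence choices far less with each block. Equal shares could forfeit a third to a half of the effect. Run secondary trials afterward, recognizing that they may understate mood effects.

To see what this buys, compute R = Σ w_b × λ^(b−1). Here R is the pooled effect as a fraction of the initial one, w_b is the proportion of critical trials in block b, and λ is retention per block. Required enrollment goes roughly as 1/R². With a planning value of λ = 0.45, your layout has R = 0.55 and mine has 0.82, so yours needs over twice as many people. Try λ = 0.7 too, which gives 0.73 and 0.90.

Use the pilot to decide whether the last 14 trials reduce noise enough to justify their dilution. Calculate R/√(τ² + p(1−p)/n) for n = 28 and n = 42, using each schedule's own R, and keep the higher scorer. In this expression, p is the mean rate of choosing the warm profile, and τ² is the variance of people's true rates within groups.

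Register the group contrast in block one as your main test. If you keep the overflow, counterbalance profile pairs across blocks and fit a mixed-effects logistic regression on group, block and their interaction. Number the blocks from zero so that the group term estimates the initial effect. If you model the decisions computationally, scale the mood effect by λ^(b−1) and compare the fit with λ fixed at 1.

Finally, graph group differences in choices across and within blocks. Evidence for the decline is sparse, its cause is unknown, and the advantage of this schedule is only calculated. Pilot any longer blocks before adopting them. An even spread makes sense if your pilot effect is stable or the time course is your question. A version with feedback could behave differently, because effects can build through learning.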